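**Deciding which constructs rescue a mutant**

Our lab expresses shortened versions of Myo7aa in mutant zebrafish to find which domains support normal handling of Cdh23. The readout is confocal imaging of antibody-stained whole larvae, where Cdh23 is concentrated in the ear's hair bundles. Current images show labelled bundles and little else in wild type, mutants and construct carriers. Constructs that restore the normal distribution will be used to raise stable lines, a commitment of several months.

Rescue can be judged only with a stain that separates mutant from wild type. Conjugated secondaries can label bundles in both while missing the sparse cell-body pool altogether, making an inactive construct look successful. Make that pool visible before choosing lines.

1. **Pilot the steps below on wild type.** Vary antibody dilution and development time until cell bodies are clearly above background but have not plateaued. A blank reference cannot reveal loss or recovery.
2. **Process all groups identically.** Include uninjected mutants as the baseline, Cdh23-deficient larvae to test specificity, and no-primary larvae to reveal secondary binding and endogenous biotin or peroxidase.
3. **Remove unbound primary.** Use five 30-minute washes in PBS with 0.01% Tween-20, since leftover antibody gets amplified too.
4. **Secure the bound antibody.** Postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock.
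5. **Provide sites for avidin.** Apply biotinylated secondary against the primary's host at 1:250 overnight at 4°C. Wash as above.
6. **Attach the enzyme.** Combine avidin and biotinylated peroxidase, each 1:100, for 20 minutes, then apply for 25. Use azide-free block because azide inhibits peroxidase. Follow with at least four 5-minute washes.
7. **Build the signal.** Give 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer. Each enzyme deposits many dye molecules.
8. **End development evenly.** Stop and wash repeatedly with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
9. **Capture whole cells.** Mount in antifade and take optical sections of about 0.8 µm. Score bundles in a parallel conjugated-secondary set, which is sharper and roughly linear.
10. **Choose constructs that shift cell-body signal toward wild type.** First confirm that uninjected mutants differ from wild type, as the method's support is only qualitative. Do not calculate percent protein restored from this nonlinear signal.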